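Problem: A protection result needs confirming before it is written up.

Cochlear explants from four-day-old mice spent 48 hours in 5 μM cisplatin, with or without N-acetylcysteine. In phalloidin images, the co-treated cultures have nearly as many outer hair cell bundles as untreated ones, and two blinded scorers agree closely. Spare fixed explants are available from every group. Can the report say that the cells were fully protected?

Phalloidin stains a bundle whether or not a cell remains beneath it. Cisplatin decapitates some hair cells, very roughly one in fifteen at this exposure, so both scorers may be counting the same remnants.

Remedy: Double-label the spares with phalloidin and an antibody to myosin VIIa. Image the full cell depth in corresponding regions. Avoid scoring projections, which can superimpose a stray bundle on a neighbor's body. Recalculate survival relative to controls, admitting only bundles connected to bodies in every group. Until then, report "bundles remaining" and note that this may modestly overstate survival.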